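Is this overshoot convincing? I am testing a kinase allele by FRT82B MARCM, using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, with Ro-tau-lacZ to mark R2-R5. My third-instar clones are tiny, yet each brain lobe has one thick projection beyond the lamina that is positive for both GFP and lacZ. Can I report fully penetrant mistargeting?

**Best answer:** That is probably Bolwig's nerve. Expect it to be green despite Tub-Gal80, and Ro-tau-lacZ labels it too, so double staining cannot settle this.

Follow the projection backward. If it continues across the disc toward the mouth hooks without joining a cell body, exclude it. Then rescore mutants and wild-type controls, accepting only axons connected to green cells in the disc.

The evidence for this escape from repression is slim, so dissect some unshocked siblings of the complete genotype. They should show the same lone bundle without any clones.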